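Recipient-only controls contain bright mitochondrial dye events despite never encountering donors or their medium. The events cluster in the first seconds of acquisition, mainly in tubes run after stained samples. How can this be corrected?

This is almost certainly sample carryover: stained cells left in the probe or tubing are being counted at the start of the next tube.

To confirm it, run a stained sample followed by clean buffer, and plot dye fluorescence against time. An early burst of bright events with cell-like scatter settles it. Then clean the system and run a fresh aliquot of recipients, since the original tube may have picked up stained cells from the probe.

Next time, acquire recipient-only controls first, co-cultures next and bright donors last. Between samples, backflush and run buffer or water for 30 to 60 seconds, until a blank is clear. On a plate loader, add rinse cycles or wash wells. Let the flow settle for about 10 seconds before recording.

If carryover persists, follow the facility's cleaning procedure, typically 10% bleach for five minutes and then water for at least as long, because residual bleach damages cells and dyes. Filtering and diluting sticky samples also helps. Failing that, have the probe wash system and sample line checked.

Your existing files are probably usable. Exclude the initial burst with the same time gate on every sample, check that controls return to baseline, and report the exclusion. Rerun samples where bright events continue throughout, as these could pass for transfer in your co-cultures.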